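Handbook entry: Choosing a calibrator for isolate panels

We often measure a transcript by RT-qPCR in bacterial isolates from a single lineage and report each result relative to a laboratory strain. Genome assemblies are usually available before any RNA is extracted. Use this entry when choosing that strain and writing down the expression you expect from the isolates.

1. Compare intact restriction-modification genes in the calibrator and isolates. These systems destroy incoming DNA, so easily transformed strains may lack them, even within clonal lineages.
2. Predict from carriage, because methylation can alter transcription. About 91% of CC17 group B streptococci carry SagCOH1II, whose methylation raises nanR expression. BM110 lacks it and expresses nanR like a deletion mutant, so expect most CC17 isolates to exceed BM110.
3. Run carrier and noncarrier controls on every plate. They show the size of any difference, which matters because other genes may be unaffected.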